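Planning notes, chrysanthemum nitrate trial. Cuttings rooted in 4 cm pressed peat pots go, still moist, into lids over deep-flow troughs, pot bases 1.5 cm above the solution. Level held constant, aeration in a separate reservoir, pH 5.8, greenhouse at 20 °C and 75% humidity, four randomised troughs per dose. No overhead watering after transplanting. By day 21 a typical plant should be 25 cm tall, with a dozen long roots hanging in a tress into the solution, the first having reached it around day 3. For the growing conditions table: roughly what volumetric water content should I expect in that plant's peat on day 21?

My first thought is that peat hanging above the solution for three weeks without watering ought to dry out. Each pot has a volume of around 60 mL and starts with perhaps 45 mL of water. At 20 °C and 75% humidity, I might lose 2 to 6 mL a day from its exposed surfaces, which would exhaust it within one to three weeks, sooner with root uptake. That only holds if nothing puts water back.

Splash will not, because aeration happens in another reservoir, and the constant level never reaches the pots. Humid air beneath the lid slows evaporation but cannot keep peat wet. Water leaking out of living roots at night might help a dry pot slightly, though it would hardly keep pace with those losses.

The outside of the roots is a different route. A dozen roots hanging together form a wick, with narrow channels wherever their wet surfaces touch. Gaps a few tenths of a millimetre wide can lift water several centimetres, and I need only 1.5 cm. A single channel of 0.1 mm radius over that length, pulled by a few centimetres of suction, could ideally carry tens of millilitres a day. Several irregular channels working at a tenth of that efficiency would still cover evaporation. The shoot transpires more, but it can draw directly on the submerged roots, so it should not pull the peat dry.

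Timing could spoil this if the peat became water-repellent before the wick formed. With the first root arriving around day 3 and others following, it should still be moist when they join up. Once connected, it sits at only about 5 to 10 cm of suction, where pressed peat keeps most of its pores full.

I'll enter roughly 70% by volume, marked as an estimate with a plausible range of 60 to 80%. I am reasonably confident that a plant with such a tress has wet peat, though less so about the exact figure.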